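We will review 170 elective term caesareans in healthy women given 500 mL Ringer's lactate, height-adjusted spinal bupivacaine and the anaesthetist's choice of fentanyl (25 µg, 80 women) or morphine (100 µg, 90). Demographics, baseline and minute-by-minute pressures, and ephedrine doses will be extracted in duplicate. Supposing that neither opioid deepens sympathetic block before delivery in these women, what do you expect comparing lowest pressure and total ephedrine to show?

Hypotension after a spinal for caesarean comes mainly from the sympathetic block produced by bupivacaine, compounded by aortocaval compression. Both groups receive the same fluid load and the same bupivacaine dosing rule. If neither opioid deepens the block, they face essentially the same haemodynamic challenge.

Because the anaesthetist chose the opioid, it is reasonable to ask whether age, body mass index or starting pressure could create a difference. Such a factor would have to predict hypotension strongly and also differ substantially between groups. These are all healthy women having elective surgery at term, and the choice between fentanyl and morphine usually reflects habit and plans for analgesia. As a rough illustration, a 3 mmHg baseline imbalance might shift the lowest pressure by 1–2 mmHg, which is clinically trivial. The extracted demographics and baselines will also show how closely the groups match.

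Assuming standard deviations of roughly 15 mmHg for lowest systolic pressure and 12 mg for ephedrine, groups of 80 and 90 give 95% confidence intervals on the differences of about ±5 mmHg and ±4 mg. Comparing both outcomes is useful because a deeper fall masked by treatment would appear as extra ephedrine.

I expect pressure to fall commonly in both groups, with similar lowest pressures and similar total ephedrine doses. Any differences should amount to a few mmHg and a few milligrams, with confidence intervals that probably include zero.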